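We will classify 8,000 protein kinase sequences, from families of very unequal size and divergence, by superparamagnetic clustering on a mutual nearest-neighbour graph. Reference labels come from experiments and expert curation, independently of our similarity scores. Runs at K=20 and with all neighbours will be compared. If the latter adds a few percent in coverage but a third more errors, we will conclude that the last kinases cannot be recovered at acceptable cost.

Review: Circular scoring is the usual objection, but your independent labels dispose of it.

My concern is that the step which recruits additional cases also reworks the finished ones. The apparent price of recruitment then includes collateral damage that may be avoidable. With all neighbours allowed, established kinase clusters receive new connections, which probably make families less distinct. You could abandon recoverable kinases over errors made elsewhere.

Most of such a rise can occur among sequences already clustered, even when the recruits are mostly correct. Support for that breakdown is narrow, so tabulate errors for retained, added and dropped kinases separately. Then test the cost with a staged run. Freeze the leaf clusters at K=2, substitute each one's most central sequence, and recluster these with the unassigned kinases at 6, 20, 64 and all neighbours, freezing after every round. Judge recoverability by the accuracy of those additions.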